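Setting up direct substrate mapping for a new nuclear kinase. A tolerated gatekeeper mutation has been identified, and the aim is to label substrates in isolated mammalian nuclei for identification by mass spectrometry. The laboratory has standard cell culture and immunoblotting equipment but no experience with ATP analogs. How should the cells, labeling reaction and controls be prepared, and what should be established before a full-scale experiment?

Start with small immunoblot pilots using bulky ATPγS analogs, and scale up only when labeling clearly depends on the mutant. A homozygous knock-in is the best starting point, although stable expression is quicker. Use matched wild-type cells and harvest when the kinase is active. First test immunoprecipitated kinase with N6-benzyl, phenylethyl and furfuryl ATPγS, because a tolerated mutation does not guarantee analog use.

Swell cells on ice for 15 minutes in 10 mM HEPES pH 7.5, 10 mM KCl and 1.5 mM MgCl2 with protease inhibitors. Dounce until about 90% stain with trypan blue, spin through 30% sucrose at 1,000 g for ten minutes, and wash. Use nuclei fresh, and blot the fractions to confirm that the kinase stays inside.

Label two million nuclei in 100 µL of 20 mM HEPES pH 7.5, 100 mM potassium acetate, 10 mM MgCl2, 100 µM analog, 100 µM ATP and 1 mM GTP for 20 minutes at 30°C. Stop with 20 mM EDTA, alkylate with 2.5 mM p-nitrobenzyl mesylate (PNBM) for an hour at room temperature, and blot for thiophosphate ester. Include wild-type, no-analog, no-PNBM and bulky inhibitor controls. Raise the competing ATP and GTP if background is high.

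Once mutant-specific, inhibitor-sensitive bands reproduce, take one mutant and wild-type pair through mass spectrometry at 1 to 2 mg protein each. Solubilize chromatin, digest with trypsin, capture on iodoacetyl beads and release phosphopeptides with fresh Oxone. Keep PNBM, iodoacetamide and DTT out of these samples before binding, since they interfere with capture. A thiophosphorylated protein spike confirms recovery before you commit to three biological replicates.

If the kinase leaks out, use digitonin-permeabilized cells. Even a knock-in that responds well to inhibitor can label too weakly for mapping. If specific signal is faint or known substrates are missing, express extra tagged mutant kinase in that line, confirm by immunoprecipitation that it binds any required partner, and check that specific labeling rises. If labeling stays weak, add purified mutant kinase to nuclear extract, accepting some loss of native context. Extra kinase can label nonphysiological targets, so validate candidates by their loss of phosphorylation after brief inhibition in living cells at endogenous kinase levels.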